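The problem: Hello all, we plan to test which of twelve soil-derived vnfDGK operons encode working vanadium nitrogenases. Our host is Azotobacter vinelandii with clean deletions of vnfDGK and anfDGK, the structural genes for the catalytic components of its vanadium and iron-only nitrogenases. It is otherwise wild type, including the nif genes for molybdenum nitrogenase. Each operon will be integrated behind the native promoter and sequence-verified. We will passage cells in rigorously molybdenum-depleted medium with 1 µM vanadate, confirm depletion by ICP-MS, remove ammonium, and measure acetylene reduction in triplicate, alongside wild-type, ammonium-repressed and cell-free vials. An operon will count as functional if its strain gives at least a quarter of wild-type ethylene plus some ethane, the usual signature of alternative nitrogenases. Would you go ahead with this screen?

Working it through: The screen depends on the introduced operon being the only possible source of ethylene plus ethane, so let me look for other sources. Acetylene can carry both gases as impurities, but your cell-free vials will reveal that. Vanadate and glassware can bring in molybdenum, but ICP-MS on the finished medium should catch it, and ordinary molybdenum nitrogenase makes very little ethane anyway.

Vanadate also feeds cofactor synthesis, however, and your deletions leave that machinery intact. A strain carrying a dead operon will therefore be starved of nitrogen and able to make iron-vanadium cofactor, perhaps with no proper recipient for it. It still encodes NifDK, whose cofactor site your molybdenum depletion leaves vacant. Here I rely on known nitrogenase biochemistry: NifDK can accept the vanadium cofactor, and the hybrid reduces acetylene to ethylene and ethane while fixing nitrogen poorly, if at all. That is your positive signature, produced without a working VnfDGK.

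Would enough NifDK be present? Its expression normally falls without molybdenum, but I would not count on silence in a starving mutant lacking both alternative enzymes. I cannot say whether the hybrid would reach a quarter of wild-type activity, although it could also push a weak operon over that line.

Your controls would not expose this. Ammonium represses both systems, the wild type has authentic vanadium nitrogenase, and ICP-MS would correctly report that molybdenum is absent. Even subtracting the parent strain's activity is unreliable, because different introduced proteins could compete for cofactor and relieve starvation to different degrees.

I am confident that the ambiguity is real, though unsure of its size, so I would not go ahead in this host. Delete nifDK cleanly first, preserving the shared cofactor assembly genes, and put the twelve operons into that triple deletion. Run the same host without an operon alongside them to confirm that the background has gone. With that strain, your medium, assay and threshold can stay as planned.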